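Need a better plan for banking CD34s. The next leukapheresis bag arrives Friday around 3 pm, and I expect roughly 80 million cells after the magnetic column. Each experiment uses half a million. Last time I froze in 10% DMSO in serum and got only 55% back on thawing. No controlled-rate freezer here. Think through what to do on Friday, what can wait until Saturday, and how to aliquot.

I'll hold the bag overnight, then select and freeze on Saturday, since CD34s keep well cold.

1. On Friday, I'll dilute below 200 million leukocytes/mL with plasma or citrated albumin buffer, refrigerate, and label vials.
2. On Saturday, I'll wash out platelets, select, and check purity and viability.
3. I'll freeze 60 vials of one million, each covering an experiment even at 55%, plus four of five million for larger runs.
4. I'll use 0.5 mL cold CryoStor CS10 per vial (DMSO/serum also works), in batches that reach the minus 80 within ten minutes. That needs six 12-place CoolCells or four Mr. Frostys.
5. On Sunday, everything goes into liquid nitrogen.

Thawing may explain my losses, so I'll test one vial with rapid warming and dropwise dilution into medium containing DNase, counting immediately and next morning.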